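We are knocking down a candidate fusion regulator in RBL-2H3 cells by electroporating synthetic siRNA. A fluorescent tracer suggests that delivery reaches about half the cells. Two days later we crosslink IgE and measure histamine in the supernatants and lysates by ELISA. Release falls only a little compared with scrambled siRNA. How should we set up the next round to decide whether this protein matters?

Your ELISA pools histamine from every cell, so those that missed the siRNA mask the knockdown. Co-electroporate an empty neomycin-resistance plasmid with each siRNA, including the scrambled control, and double your cell input. Apply 0.6 mg/ml G418 from 24 to 48 hours. Although stable lines take a week or more, this single day can leave nearly nine in ten survivors transfected. Rinse off dead cells, then sensitize and stimulate matched numbers of live ones. Support for this shortcut is limited, so check by western blot that selection deepens the knockdown.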